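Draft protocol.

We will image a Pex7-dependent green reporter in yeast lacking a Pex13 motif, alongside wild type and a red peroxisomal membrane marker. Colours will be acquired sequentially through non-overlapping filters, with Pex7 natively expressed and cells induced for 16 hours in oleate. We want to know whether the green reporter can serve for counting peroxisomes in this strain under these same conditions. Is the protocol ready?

Comments. Bleed-through is the obvious worry, but separate acquisition through those filters addresses it.

Cargo arrival is also an outcome that can stay high while its machinery falters. Excess Pex7 can hide faulty recycling, which misleads anyone deciding that a motif has no function. Your question, though, is only whether the organelles get labelled under the conditions tested. A label delivered by spare carrier counts just as well, so proceed as drafted.

1. Induce three cultures of each strain.
2. Collect stacks in both colours with fixed exposures.
3. Count the red puncta that are also green, and any green puncta without red.
4. Adopt the reporter if the counts agree closely.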